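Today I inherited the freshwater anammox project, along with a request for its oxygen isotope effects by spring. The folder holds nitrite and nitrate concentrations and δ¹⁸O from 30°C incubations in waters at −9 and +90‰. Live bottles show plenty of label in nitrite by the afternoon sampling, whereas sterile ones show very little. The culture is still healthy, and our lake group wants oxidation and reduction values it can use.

The natural first move would be one fit through both waters. But these cells evidently speed up oxygen exchange, and if I model that imperfectly, the heavy label could push my isotope effects off by several per mil. I would get convincing curves and a blended bias.

So I need independent fits for every bottle, plotted against δwater. Two levels show little about a trend, so I'll split fresh biomass over −9, +20, +50 and +90‰, three bottles apiece.

My balances will use k(δwater + 12‰ − δnitrite) for exchange, with k being the sterile rate plus a fitted cellular contribution. Newly made nitrate will be ⅔δnitrite + ⅓δwater − E. I'm tempted to trust E, since ⅔εoxidation + ⅓εwater is better determined than either part, but it can drift too.

If the plots are level, I'll pool. Otherwise I'll step through common fixed values of k and call leftover drift model uncertainty, without claiming to know its cause. I'll also allow both signs and check posteriors against priors. The lake group would then get provisional near-natural values, the whole range for sensitivity tests, and a reminder to reassess exchange at lake cell densities.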